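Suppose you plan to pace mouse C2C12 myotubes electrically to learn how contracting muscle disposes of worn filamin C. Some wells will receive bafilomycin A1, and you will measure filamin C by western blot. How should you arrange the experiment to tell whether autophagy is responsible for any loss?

A hasty analysis would call any loss that survives bafilomycin autophagy-independent, although the drug might not be working in the paced wells.

Start from what the marker measures. LC3-II is made as autophagosomes form and is destroyed in lysosomes, so blocking degradation makes it accumulate. That accumulation is your evidence of a block. In bafilomycin-treated SH-SY5Y cells, electrical stimulation can bring it down to about vehicle level, probably by weakening the block. In myotubes this is a risk to check, and resting wells cannot settle it.

You therefore need the accumulation measured twice. Give vehicle or bafilomycin to paced wells and to identically handled sham wells. Leave the drug in throughout, harvest as pacing ends, and blot LC3-II. Calculate:

Sham rise = sham bafilomycin − sham vehicle

Paced rise = paced bafilomycin − paced vehicle

Without a clear sham rise, fix the drug or assay. If the paced rise is clearly smaller, leave autophagy open. Count continued filamin C loss against autophagy only when the paced rise is clear and at least matches the sham rise.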